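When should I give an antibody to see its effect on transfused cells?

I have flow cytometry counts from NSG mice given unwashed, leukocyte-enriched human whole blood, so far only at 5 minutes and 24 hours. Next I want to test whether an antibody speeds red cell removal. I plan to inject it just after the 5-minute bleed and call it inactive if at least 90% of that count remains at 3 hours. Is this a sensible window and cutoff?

Human cells are already partly sequestered by 5 minutes, so your reference bleed sits in a trough. With this product, untreated red cells tend to climb above 100% over 2–4 hours, apparently as they return to circulation. An active antibody could therefore leave you at 90% and be called inactive.

Drop the fixed cutoff. Run vehicle controls with the same blood, dose and bleed times, and divide the treated group's normalized value by theirs. Include these controls every time, because the rise varies in height and the evidence for it is limited.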